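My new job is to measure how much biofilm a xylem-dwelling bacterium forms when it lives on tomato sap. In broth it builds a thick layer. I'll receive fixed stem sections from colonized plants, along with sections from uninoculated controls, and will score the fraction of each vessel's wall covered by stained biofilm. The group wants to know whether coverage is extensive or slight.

Could I trust a low score? Low scores can mislead when bacteria are grown in sap on bare glass or PVC, because the labware itself can limit biofilm. That is when I'd compare bare glass with glass coated in carboxymethyl cellulose–dopamine.

These bacteria, though, will have grown inside stems, on real vessel walls. They only meet a slide after fixation, so coating it couldn't change what formed. I'll score the sections against the controls as planned and report the coverage, however slight.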